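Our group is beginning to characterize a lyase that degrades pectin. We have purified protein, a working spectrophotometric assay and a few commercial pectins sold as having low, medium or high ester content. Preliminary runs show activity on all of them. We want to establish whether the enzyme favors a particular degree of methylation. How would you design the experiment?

The customary design plots rate against labeled methylation at a single concentration, and its flaw is assuming that nothing else matters. Commercial pectins vary in chain length, sometimes enough to dominate the rates. In addition, methylation often alters Km far more than Vmax, so a preference can fade or flip as substrate increases. I would work in four stages.

First, characterize a wider collection. Aim for fifteen or so pectins, with polygalacturonic acid, overlapping ester contents and no rhamnogalacturonans. Obtain each apparent number-average molecular weight (Mn) from pullulan-calibrated size-exclusion chromatography, watching for broad peaks and small fragments. Determine galacturonic acid (GalA) colorimetrically. Methanol and acetate released by saponification, as mole percentages of GalA, supply the degrees of methylation (DM) and acetylation (DA).

Second, separate length from methylation. Take initial rates at 232–235 nm in one common mixture, initially 0.5 mg/mL pectin and 1 mM calcium at pH 8. With z = (value − mean)/SD, use the model:

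rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

The quadratic lets activity peak midway. Compare the DM terms with b3, which you must estimate because the tendency to favor short chains is only an association and some lyases lack it. Make sure DM and Mn are not tightly linked, and withhold each pectin in turn to test stability. With fewer products, discard DA first when it is below about 4%. With very few, abandon regression and compare pectins of like size, however many replicates you have.

Third, vary concentration from 0.01 to 2 mg/mL on three comparably large pectins at roughly 0, 55 and 80% DM. Extract Km and Vmax/Km from v = Vmax·S/(Km + S). Give only Vmax/Km if saturation is out of reach, and consider calcium thickening if rates decline.

Fourth, graph activity against measured DM, annotating sizes and substrate concentration. A preference is credible when it withstands the size correction and fits the kinetics.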